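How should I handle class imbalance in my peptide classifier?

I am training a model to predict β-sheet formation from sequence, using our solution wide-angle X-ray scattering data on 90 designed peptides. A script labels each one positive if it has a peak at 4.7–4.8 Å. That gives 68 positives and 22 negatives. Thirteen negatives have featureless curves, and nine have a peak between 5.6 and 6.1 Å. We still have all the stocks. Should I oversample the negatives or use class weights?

Best answer: Fix the labels first, because those nine peptides may be positives. β-sheet fibrils can give no 4.8 Å reflection in solution. Reflections depend on the whole lattice, so obliquely packed strands can keep their usual separation without producing that peak. Your signal near 6 Å could be the distance between stacked sheets, although it is below the familiar 8–12 Å. Either balancing scheme would amplify any mislabeling.

Mark all 22 as unresolved and test the nine first. Remove trifluoroacetate and record amide I infrared spectra in D₂O, matching the concentration, acidity, counterion and age of the X-ray samples. Then look for fibrils by cryo-electron microscopy and small-angle scattering.

A strong, narrow band near 1620 cm⁻¹ together with fibrils earns a positive label. No band, no fibrils and negligible scattering make a sound negative. Leave ambiguous cases out of training.

Store the peak position as a separate packing annotation. The stacking interpretation rests on analogy with a few peptide families, and testing it takes diffraction from aligned samples. Then recount your classes and weight them if necessary.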